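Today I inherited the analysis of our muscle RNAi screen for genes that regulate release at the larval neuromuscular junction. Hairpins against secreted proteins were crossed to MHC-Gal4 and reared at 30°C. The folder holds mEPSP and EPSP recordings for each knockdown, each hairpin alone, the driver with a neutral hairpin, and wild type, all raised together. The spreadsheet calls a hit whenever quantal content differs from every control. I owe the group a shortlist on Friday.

I have to change that rule first. At this temperature the driver alone may shrink minis by about a third and raise quantal content by about half. A knockdown that removes this compensation would land near wild type, and the spreadsheet would discard it.

I will calculate mean EPSP over mean mEPSP for each junction, then compare the neutral-hairpin driver control with wild type. Evidence for the offset is narrow and does not cover RNAi, so I need our own value. Knockdowns get tested against that driver control. Hairpin-only larvae get compared with wild type for leak or insertion effects.

With size and content expressed as ratios to the driver, m and q, smaller minis should bring q near 1/m. I will shortlist shortfalls, plus lines whose minis match the driver while content drops.

Friday's list will be provisional, because heat can itself limit compensation. I will request repeats at 25°C with knockdown verified, input resistance and bouton counts checked, and a comparable receptor impairment included to show that compensation works here.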